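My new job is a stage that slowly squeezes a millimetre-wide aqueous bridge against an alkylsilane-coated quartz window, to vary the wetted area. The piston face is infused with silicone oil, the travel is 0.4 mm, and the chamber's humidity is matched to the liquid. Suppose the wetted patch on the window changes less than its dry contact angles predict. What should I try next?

Evaporation is the obvious worry, but matched humidity takes care of that. More interesting is that only one of my walls is built to retain lubricant. When lubricant crosses to a plain wall and wets it incompletely, it can grip the contact line, probably through a ridge.

My window may be that wall. Adding oil to free it might get me nowhere, and extra travel might just move the piston's contact line.

With glycerol–water on methylated glass, stray oil gives about twice the dry angle range, with no plateaus. That end tilts while the infused end slides. I can only suspect this for my window, so I'll track both radii and both angles using dyed oil. I'll also pump a sessile drop up and down on a spare window, first clean and then oiled. If the range widens, I'll try a transparent infused texture on the window, and check that its contact line then moves.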